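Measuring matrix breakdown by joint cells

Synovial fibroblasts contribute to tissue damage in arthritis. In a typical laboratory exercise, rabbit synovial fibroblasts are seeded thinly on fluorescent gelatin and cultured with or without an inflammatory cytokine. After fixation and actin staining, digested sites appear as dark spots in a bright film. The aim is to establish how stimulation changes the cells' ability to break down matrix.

Stimulation may change both digestion at cell contacts and the release of protease, either soluble or carried on vesicles. Released enzyme acts at a distance, and its effect can change much more than digestion beneath cells. Scoring only cell outlines omits it, whereas total degradation per cell understates whichever component responds more. The two regions are therefore scored separately.

**Prepare the cultures.** Use equal densities and incubation times in at least three independent experiments. Avoid crowding. Include a coverslip incubated without cells, because bare regions of a seeded coverslip may be truly digested.

**Divide the image.** Threshold actin and fill holes to form a cell mask. The remainder of the field is the cell-free area. Count spots blind and classify them as inside or outside the mask. Automated counting requires one fixed threshold and size limit, validated by hand to retain small spots. Where spots fuse, measure degraded area in each region.

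**Calculate the readouts.**

- Degrading cells (%) = 100 × cells with underlying spots ÷ all cells.
- Local activity = underlying spots ÷ degrading cells.
- Distant activity = outside spots ÷ cell-free area.

Distant activity allows for the amount of exposed gelatin, but not for the number of secreting cells. If it does not exceed the blank, the first two readouts suffice.

**Test migration.** A cell that digests and moves on also leaves outside spots. Record live cells, for example every 10 minutes for 16 hours, on the same gelatin, as speed differences depend on the coating. If the group with more distant spots is no faster, greater travel is an unlikely explanation, although more active cells may leave more footprints.

**Confirm the source.** Analyse serum-free conditioned medium by zymography and immunoblotting, loading by cell count. Look for the candidate protease and CD63 at distant spots and in pelleted vesicles. Finally, deplete the protease and repeat all three readouts. Support for this approach comes from limited work in melanoma cells, so these checks are needed in fibroblasts.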